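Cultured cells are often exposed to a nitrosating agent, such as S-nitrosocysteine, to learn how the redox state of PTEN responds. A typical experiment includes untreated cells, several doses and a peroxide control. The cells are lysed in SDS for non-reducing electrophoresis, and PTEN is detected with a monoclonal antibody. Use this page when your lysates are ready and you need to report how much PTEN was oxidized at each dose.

A blot reports only the PTEN that its antibody recognizes. After S-nitrosocysteine, oxidized PTEN may be recognized so poorly that the reduced band fades with little appearing below it. That protein is missing from both parts of oxidized/(oxidized + reduced), so the ratio understates oxidation. A good peroxide control cannot exclude this, since the products may differ.

1. Remove any excess alkylator, then divide every lysate, including the untreated one, into three. Leftover alkylator would interfere with the reductions.
2. Add vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C. Keep the tubes dark, because light breaks down S-nitrosothiols.
3. Quench in non-reducing sample buffer with 100 mM maleimide to block thiols. Run matched aliquots on one gel so that they are comparable.
4. Divide each reduced band by its lane's total-protein stain, giving R for vehicle and T for DTT. **Never normalize to summed PTEN**, which shrinks as oxidation rises.
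5. Plot **percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated)**. This choice matters most, because it does not require seeing the oxidized form.
6. Check that T is steady across doses. A decline suggests degradation, cell loss, irreversible oxidation or incomplete reduction. If recovery is complete, 100 × (1 − R/T) estimates percent reversible oxidation, including the basal level.
7. Compare the reductants, since DTT reverses both disulfides and S-nitrosothiols. Recovery with DTT alone supports a disulfide, whereas recovery with ascorbate suggests an S-nitrosothiol. Verify the ascorbate on a known S-nitrosothiol.

The evidence is limited to one rabbit monoclonal in rat smooth muscle cells, and epitope masking is only the likely explanation. These percentages are not calibrated occupancies, and they miss changes affecting neither mobility nor detection. Test each antibody with each oxidant. Where two resolved bands add up to T at every dose, the ordinary ratio is fine.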